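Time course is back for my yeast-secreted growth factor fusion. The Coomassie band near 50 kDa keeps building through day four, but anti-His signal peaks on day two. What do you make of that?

Most likely the fusion keeps accumulating while proteases clip off its His tag. Losing a kilodalton or so barely moves a 50 kDa band, and proteases build up as the culture ages. Alternatively, a host protein of similar size is accumulating while your product declines. Overloading can also distort the blot, so repeat it with equal volumes of medium, neat and diluted fivefold.

The quickest test is to probe days two and four with an antibody against the growth factor or its partner. A signal that follows the Coomassie means tag loss, while one that follows the anti-His points to a host protein. Without an antibody, compare with day four medium from an empty-vector strain, or send the band for mass spectrometry.

For now, harvest on day two, chill, add 1 mM PMSF plus pepstatin, and purify promptly, since clipped material won't bind nickel. To extend the run, try inducing at 20 to 25 °C in medium buffered near pH 6 with 1% casamino acids. If clipping persists, move the tag to the other end or use a pep4-deficient strain.

Keep the day four supernatant. If only the tag is missing, ion exchange could recover plenty of protein, though you should check its mass and activity before using it.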